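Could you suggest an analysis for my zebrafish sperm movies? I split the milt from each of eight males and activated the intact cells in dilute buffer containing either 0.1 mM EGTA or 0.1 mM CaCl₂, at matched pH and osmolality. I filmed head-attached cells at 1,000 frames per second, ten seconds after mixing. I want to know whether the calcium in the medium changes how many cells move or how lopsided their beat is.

You can analyze these as an ordinary paired comparison. The ATP supply complicates calcium experiments when sperm are demembranated and powered from the bath, because too much added ATP can then stop the calcium samples. Your cells have their membranes and supply their own ATP, so there is no reactivation recipe to adjust.

1. Count moving and still cells for each male in each medium, using the same time window after activation.
2. Select beating cells whose tails are free and in focus, and measure their frequencies.
3. Trace at least five frames covering a full beat. Regress the pooled tangent angles on arc length, θ(s) = κs + b, and take |κ| as the asymmetry.
4. Inspect the residuals, and fit parts of the tail separately if they are skewed.
5. Average within each male and medium, then report the paired differences with confidence intervals.

Read any difference as an effect of external calcium on living sperm. The membrane regulates entry, so the bath concentration does not tell you the concentration at the axoneme.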